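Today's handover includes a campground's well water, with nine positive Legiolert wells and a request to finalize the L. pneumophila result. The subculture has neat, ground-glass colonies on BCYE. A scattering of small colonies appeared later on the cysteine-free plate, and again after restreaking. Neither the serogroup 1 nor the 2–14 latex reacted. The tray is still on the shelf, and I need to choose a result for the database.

I will enter "presumptive L. pneumophila, identification pending" and send well fluid for mip qPCR. Closing this as a false positive could miss real contamination, because some environmental strains both grow sparsely without cysteine and escape both latex reagents. Another restreak would settle nothing, since their growth persists. Duplicate MALDI-MS on a colony would also serve, provided at least one score exceeds 2.00. If either method identifies L. pneumophila, I will confirm it and note the unusual reactions. The pattern alone is not proof, so without species testing my entry stays presumptive.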